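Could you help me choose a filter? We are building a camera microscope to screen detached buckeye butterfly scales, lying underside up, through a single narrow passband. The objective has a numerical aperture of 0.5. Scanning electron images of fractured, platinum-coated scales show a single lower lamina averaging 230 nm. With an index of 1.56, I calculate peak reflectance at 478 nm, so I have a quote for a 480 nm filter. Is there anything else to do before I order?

That filter would probably sit on the blue flank of your peak. Measured lamina peaks and troughs tend to lie 40–80 nm redward of values calculated from sections, as if the sheet had an extra 20–25 nm of thickness. The reason is unknown. A 5° tilt hides only about 1 nm, and subtracting your platinum makes the disagreement larger.

First, finish the ideal calculation. Your objective shortens wavelengths by about 2.5%, taking 478 nm to 466 nm.

Second, add 40–80 nm. This matters most, and it puts your likely peak at roughly 505–545 nm.

Third, borrow a spectrometer before buying anything, because the shift is known mainly from one setup and experience elsewhere is mixed. Record underside spectra through your own objective from scales of several thicknesses, then fracture those scales and measure them edge-on. Fit one wavelength offset and confirm that it predicts scales you kept out of the fit.

Budget for a filter near 525 nm, and let that calibration settle the final order.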